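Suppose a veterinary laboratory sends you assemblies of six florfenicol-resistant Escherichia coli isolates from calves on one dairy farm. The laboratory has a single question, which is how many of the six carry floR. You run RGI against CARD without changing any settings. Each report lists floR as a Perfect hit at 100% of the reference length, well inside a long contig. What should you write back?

RGI's default report shows only Perfect and Strict hits, so a slightly altered gene that misses its bitscore cutoff can go unseen. That matters when an isolate appears negative, and you would then examine Loose hits and consult a second tool. Here, all six already have complete, exact protein matches. Revealing weaker hits cannot raise a count of six out of six. You therefore accept the ordinary output and reply that every isolate carries floR, stating which RGI and CARD versions you used.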